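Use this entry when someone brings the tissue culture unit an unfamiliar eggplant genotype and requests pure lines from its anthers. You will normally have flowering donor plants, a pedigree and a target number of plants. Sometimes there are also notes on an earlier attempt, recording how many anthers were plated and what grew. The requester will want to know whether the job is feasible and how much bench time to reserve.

1. **Pilot two media before committing.** Allocate three dishes of 15 anthers to each. One is standard C (12% sucrose, 5 mg/L 2,4-D, 5 mg/L kinetin). The other contains 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. This choice matters most: genotypes that merely callus on C may give embryos within a month on the second, whereas extra C plates seldom help. The evidence covers just one family, hence the pilot.
2. **Stage under the microscope.** Find the length with the most vacuolate microspores, checking around 5.5–6 mm first. Anthers that are too young or too old can fail on either medium.
3. **Prepare all buds alike.** Pick from young plants, refrigerate at 4 °C for 24 hours, surface-sterilise, and plate anthers concave side down. Uniform handling keeps the comparison fair, although chilling's separate benefit is unproven.
4. **Induce with heat.** Use 35 °C in the dark for eight days, then 25 °C with a 16-hour day of diffuse light.
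5. **Refresh every 15 days after induction.** Support development with R medium: 4.55 g/L R basal preparation, 30 g/L sucrose, 0.1 mg/L kinetin and 8 g/L agar.
6. **Keep embryo and callus counts apart.** A combined score hides the difference between media. Start in week one, section early globules to confirm them, and disregard filament callus because it is somatic.
7. **Grow on cotyledonary embryos.** Use the MS medium minus zeatin riboside, since induction is finished.
8. **Verify origin.** Run flow cytometry and markers heterozygous in the donor, as ploidy cannot distinguish doubled haploids from somatic diploids. Accept under about 5% heterozygosity.
9. **Size the job on the better medium.** Divide embryos wanted by normal, non-albino embryos per plated anther. Aim for roughly two and a half embryos per plant requested, because many never acclimatise.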